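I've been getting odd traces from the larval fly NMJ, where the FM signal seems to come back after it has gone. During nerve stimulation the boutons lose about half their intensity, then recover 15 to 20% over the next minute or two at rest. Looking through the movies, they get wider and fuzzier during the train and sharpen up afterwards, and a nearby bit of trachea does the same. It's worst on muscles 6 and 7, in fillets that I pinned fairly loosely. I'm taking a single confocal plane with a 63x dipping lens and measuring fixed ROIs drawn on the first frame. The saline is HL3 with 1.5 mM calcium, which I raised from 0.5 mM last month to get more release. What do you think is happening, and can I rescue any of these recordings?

The muscle is almost certainly contracting and pulling the boutons out of focus, then relaxing back. The trachea gives it away, since it blurs too and releases no vesicles. Higher calcium and loose pinning both make this worse. Some of your 50% drop is probably real, but the recovery is movement.

You can probably rescue endpoints. Register the movies, redraw generous ROIs, subtract background, and compare baseline with late frames where the trachea has regained its original sharpness and brightness. That gives total fractional unloading, allowing for bleaching. I wouldn't extract rates from the blurred stretch, because registration can't restore light rejected by the pinhole, and dividing by the tracheal signal is unreliable. Discard movies that never refocus.

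Next time, stretch and pin the fillet firmly, cut the nerves from the ventral ganglion, and block the muscle's glutamate receptors. About 100 µM 1-naphthylacetyl spermine is a reasonable starting point, and the block builds with use. Several millimolar glutamate also works by desensitisation, though it may affect presynaptic receptors. Collect short z-stacks with a few microns to spare and measure summed projections.

If movement persists, return to 0.5 to 1 mM calcium with longer trains, or stimulate in bouts and image after each relaxation. Keep the trachea in view, since a flat trace there is your best evidence that the fix worked.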